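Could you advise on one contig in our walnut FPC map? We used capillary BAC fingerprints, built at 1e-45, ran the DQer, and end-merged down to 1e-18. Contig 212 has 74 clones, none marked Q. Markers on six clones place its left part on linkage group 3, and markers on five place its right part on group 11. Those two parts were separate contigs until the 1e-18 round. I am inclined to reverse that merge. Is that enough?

Yes, reverse it. A merge review falls short when strong band sharing creates a false join in the initial build, often leaving 20% or more questionable (Q) clones even after DQing. Your contig has none, and its linkage assignment changes at a permissive merge, with several clones supporting each side.

Restore the two earlier contigs, confirm that each maps to one region, and record the pair so nobody rejoins them. Q fractions have been an inconsistent guide across labs, so let that marker check settle the repair.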